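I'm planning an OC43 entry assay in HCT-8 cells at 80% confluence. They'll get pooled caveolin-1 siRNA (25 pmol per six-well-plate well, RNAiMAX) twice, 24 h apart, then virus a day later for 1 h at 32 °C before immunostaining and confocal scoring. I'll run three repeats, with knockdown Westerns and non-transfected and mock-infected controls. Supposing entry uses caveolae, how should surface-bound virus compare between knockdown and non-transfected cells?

I start with what this knockdown method assumes. Lipid transfection works best in dividing, accessible monolayers, and HCT-8 is an epithelial line that will become crowded over two days from 80% confluence. Could delivery be too poor? It would have to leave most cells with functional caveolae. Two rounds at roughly 10 nM is a reasonable regimen, and the Westerns would expose a failure that large. Patchy delivery would more likely shrink the difference than erase it.

Next I wonder whether losing caveolin-1 could reduce attachment, hiding an entry block. OC43 attaches to 9-O-acetylated sialic acids, which are spread across many surface glycoconjugates, so I see little reason for binding to collapse. An hour at 32 °C should also allow appreciable uptake in control cells, even if it is slower than at 37 °C.

Finally, non-transfected cells never encounter lipid or siRNA, so they cannot separate caveolin loss from transfection effects. Those effects would have to stall endocytosis substantially a day after the last dose, which I think unlikely at this concentration. A non-targeting siRNA well would still make the attribution firmer.

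If entry uses caveolae, I expect more virus to remain on the surface of knockdown cells, with fewer particles inside, while non-transfected cells show more internal puncta and less surface signal. Total cell-associated virus may be similar, and the block will probably be partial. I would score the surface fraction per cell in z-stacks, using a cortical actin or membrane outline.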